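## High doses sterilise the founders

When you use streptozotocin to clear the symbiont Sodalis from tsetse flies, 2.5–20 µg per ml of blood atrophies the ovaries and stops larval deposition after the first reproductive cycle. Expect at most one larva per female. The density of Wigglesworthia, the symbiont needed for reproduction, stays normal by qPCR, so choosing a dose because it spares Wigglesworthia can cost you the breeding line.

Feed 0.5 µg/ml continuously instead. This preserves fecundity and yields fertile, Sodalis-free offspring with normal Wigglesworthia and Wolbachia densities.

The likely reason for the sterility is direct toxicity to the fly, although Wigglesworthia could be impaired without losing genome copies. The dosing advice holds either way.

## Founding the line

Expect repeated feeding to eliminate Sodalis and a single injection only to halve it. This is not a like-for-like comparison, because total dose or longer exposure, rather than the route, could explain the difference. At 0.5 µg/ml, judge clearance in the offspring rather than their treated mothers.

The following breeding schedule is workable, though not shown to be better than others.

Add streptozotocin at 0.5 µg/ml to every blood meal from emergence, feeding three days a week. Mate females three to four days after emergence and continue treatment while they reproduce.

Count larvae per surviving female against untreated controls through at least the second cycle, because a successful first deposition can precede sterility. Keep all pupae, separated by cycle, until screening identifies the cleared cohorts.

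Test offspring for Sodalis by qPCR and microaerophilic culture, using untreated flies as positive controls. For each other symbiont, divide its genome copies by host genome copies and compare with age-matched controls. Intercross flies from cleared cohorts without further antibiotic, and recheck the colony every two weeks.

## How far it holds

This holds for laboratory Glossina morsitans morsitans fed defibrinated horse blood at 26°C and 70% relative humidity. Do not assume that doses between 0.5 and 2.5 µg/ml are safe. Measuring Wigglesworthia is still the right way to detect its loss, which also harms fertility.

For another tsetse species or blood source, 0.5 µg/ml is the best starting bet, but first compare it with untreated blood for at least two cycles, counting larvae and screening offspring. Lower the dose if fecundity or the other symbionts suffer, and raise it cautiously, staying below 2.5 µg/ml, if Sodalis persists.

By default, feed 0.5 µg/ml in every meal and judge fertility by counting larvae beyond the first cycle.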